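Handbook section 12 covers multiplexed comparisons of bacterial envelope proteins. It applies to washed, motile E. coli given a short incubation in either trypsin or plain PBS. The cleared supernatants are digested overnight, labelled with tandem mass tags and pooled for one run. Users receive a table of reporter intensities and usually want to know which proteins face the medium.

The usual practice calls every high trypsin-to-PBS ratio a surface hit, wrongly assuming that secretion cancels. Protease can change release or recovery, leaving soluble FlgM in treated channels alone despite matched digestion.

1. Assign anchored, secreted or cytoplasmic status before ranking, because ratios cannot separate these classes.
2. Record treatment-specific secreted hits as "protease-dependent recovery", because attachment has not been shown.
3. Compare them with ribosomal proteins and elongation factor Tu, because lysis also releases protein.
4. Confirm the pattern in independent cultures, because the supporting evidence is sparse and comes from Salmonella.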